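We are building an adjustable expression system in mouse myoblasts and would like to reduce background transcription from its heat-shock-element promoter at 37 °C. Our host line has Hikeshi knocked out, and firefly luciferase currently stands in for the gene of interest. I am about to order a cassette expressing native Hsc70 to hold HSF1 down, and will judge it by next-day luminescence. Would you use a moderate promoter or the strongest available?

Add a classical nuclear localization signal to Hsc70 before choosing either promoter. Stronger expression will not replace Hikeshi, its missing import carrier, whereas the signal opens another route to nuclear HSF1. Native Hsc70 could actually increase your apparent background, possibly by stabilizing luciferase in the cytoplasm. Evidence for that increase comes from a different cell type, so titrate nuclear, native and export-tagged forms side by side and image them. Divide each reading by that of constitutive firefly luciferase in matching wells, then choose the lowest dose that adequately reduces both normalized light and endogenous HSF1 target transcripts.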